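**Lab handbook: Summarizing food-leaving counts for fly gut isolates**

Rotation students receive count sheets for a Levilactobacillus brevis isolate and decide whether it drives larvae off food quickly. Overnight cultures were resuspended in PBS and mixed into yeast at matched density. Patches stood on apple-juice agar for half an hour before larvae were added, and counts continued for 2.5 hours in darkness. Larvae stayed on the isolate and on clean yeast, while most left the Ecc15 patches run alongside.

The usual approach is to read staying as a lack of rapid avoidance, which misleads when patches sit on plain agar or agarose. There, even Ecc15 fails to repel, apparently because stationary-phase cells need more nourishment than yeast paste provides. These patches rested on apple-juice agar, a nutrient surface that supports the response, so the usual reading holds.

1. Divide the larvae off the food by the total on each plate at each time. Fractions make unequal groups comparable.
2. Average the plates within each independent experiment. Plates prepared from one culture share its quirks.
3. Plot the isolate beside clean yeast, and report their difference with its uncertainty. Clean yeast shows how much larvae wander anyway.
4. Add the Ecc15 curve. It shows that these larvae could escape and that the setup could reveal it.
5. Record that the isolate caused no rapid escape, and close the analysis. No repeat is needed, since some species do not repel larvae even on nutrient agar.
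6. State the medium, dose and duration. The conclusion does not cover slower avoidance or other conditions.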